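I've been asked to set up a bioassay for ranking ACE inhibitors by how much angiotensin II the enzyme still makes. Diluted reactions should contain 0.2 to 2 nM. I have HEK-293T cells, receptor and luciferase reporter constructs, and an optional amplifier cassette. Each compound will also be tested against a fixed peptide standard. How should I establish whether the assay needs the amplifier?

The obvious worry is compounds acting directly on the cells, but the fixed standard will expose that. What I haven't settled is how the genes get in, and I'll be taking a sensitivity figure from a whole population. When delivery gives cells wildly different copy numbers, their receptor levels and backgrounds probably diverge enough to skew the combined response.

So my quickest option, transient co-transfection, could mislead me. With this receptor in these cells it can understate sensitivity more than a hundredfold, making my whole working range seem out of reach. I can't count on a DNA titration either, because it moves the mean without making the cells alike.

I'll integrate receptor and reporter on separate Sleeping Beauty transposons, then select for about ten days, starting from 5 µg/mL blasticidin and 2.5 µg/mL puromycin. I'll measure the pool's EC50 from a 24-hour curve spanning 1 pM to 10 µM. If stable cells give graded signals clear of background from 0.2 to 2 nM, the amplifier stays in the freezer.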